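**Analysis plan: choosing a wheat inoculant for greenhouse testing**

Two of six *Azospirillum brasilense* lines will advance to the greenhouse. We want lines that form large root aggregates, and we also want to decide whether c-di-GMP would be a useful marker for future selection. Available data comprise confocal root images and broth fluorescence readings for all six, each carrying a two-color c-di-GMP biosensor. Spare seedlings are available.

Selection will rest on additional seedlings inoculated with constitutive-GFP-only versions, with dose and timing matched and zeros retained. A biosensor can disrupt host aggregation where it is most induced, so the existing images could eliminate our best line and distort the marker relationship.

Because this risk is sparsely documented, we will check each line, highest signal first, for agreement between versions in aggregate area, number and compactness. Only agreeing lines will contribute root sensor ratios. If high-signal lines fail, we will report the marker relationship on roots as unresolved in that range.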